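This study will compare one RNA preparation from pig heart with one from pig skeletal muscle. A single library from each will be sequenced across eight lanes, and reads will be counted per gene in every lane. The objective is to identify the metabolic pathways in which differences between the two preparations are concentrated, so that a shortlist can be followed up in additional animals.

Dispersion will be estimated first, using edgeR with lanes as replicates. Lanes are technical replicates, for which the median is ordinarily under 0.005.

Provided the median does not exceed 0.01, the primary analysis will be unweighted preranked gene set enrichment analysis (GSEA). Expressed genes will be ordered by signed heart-versus-muscle difference, scored with the classic statistic, and tested by gene permutation at FDR < 0.05. Although eight lanes per tissue are enough to permute, sample-permuting GSEA reports many pathways with no true excess of changed genes in simulated data this uniform. That evidence comes from simulation, so our choice is a precaution whose net benefit on real lanes remains to be seen.

Should the median be unexpectedly higher, we will apply sample permutation to a few independent collections of about 100 random sets, sized like our pathways. We will adopt it only if virtually none are significant.

Correlation among a pathway's genes is likely to inflate significance under gene permutation. Leading pathways will therefore be retested with camera, which allows for it, and those supported by both tests will go forward to the additional animals.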